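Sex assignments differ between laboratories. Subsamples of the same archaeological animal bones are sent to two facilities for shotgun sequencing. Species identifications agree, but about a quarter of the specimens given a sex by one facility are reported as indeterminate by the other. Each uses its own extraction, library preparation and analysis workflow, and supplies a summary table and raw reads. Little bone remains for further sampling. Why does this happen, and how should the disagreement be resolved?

This most likely reflects differences in usable read numbers or calling thresholds. An indeterminate result does not contradict a sex assignment. Extraction and library methods recover short, damaged DNA unequally, and preservation varies within a bone.

Reprocess both sets of raw reads through one pipeline, with the same reference, ancient DNA mapping settings, duplicate removal and MAPQ 30 filter. Assign sex from X/autosome dosage with confidence intervals. Check that the cutoffs fall between each species' observed clusters, since an imperfect reference may lower X dosage enough for females to miss human cutoffs. If the disagreement disappears, it was analytical. If it tracks endogenous read count, pool each specimen's data after checking for contamination and consistent dosage. Confident opposite calls warrant a check for sample swaps.

For specimens still unresolved, sequence existing libraries deeper if duplication is low, or make single-stranded libraries from leftover extract before using more bone. Report any remainder as indeterminate.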